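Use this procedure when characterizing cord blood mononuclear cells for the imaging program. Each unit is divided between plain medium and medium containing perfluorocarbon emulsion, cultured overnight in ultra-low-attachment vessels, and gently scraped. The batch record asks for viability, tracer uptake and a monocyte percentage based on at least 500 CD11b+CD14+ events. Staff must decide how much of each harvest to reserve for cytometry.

1. Measure the monocyte fraction in the plain culture, because this baseline includes the effects of culture and harvesting.
2. Provisionally budget for only 5% of that fraction after labeling. In PBMC, measured monocytes can fall around tenfold despite these vessels and scraping, so ordinary margins are inadequate.
3. Calculate live events as 500 / (baseline × 0.05). A 10% baseline requires 100,000, whereas assuming unchanged composition would suggest 5,000.
4. Divide by viability and by staining and gating retention to cover handling losses. At 0.80 and 0.50, reserve 250,000 cells. Stop acquisition on the monocyte gate.
5. Pilot several paired units, then use a factor slightly below the lowest labeled-to-unlabeled ratio. The PBMC estimate is weakly supported, and cord blood may differ.
6. Record absolute monocyte yields in both cultures, since good viability and uptake can conceal poor recovery.
7. Investigate low yields by staining a cold EDTA rinse of the vessel and including CD64 with HLA-DR. Monocytes in the rinse indicate adherence, while preserved numbers with dim CD14 indicate marker loss.
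8. Flag physical losses, because the remaining monocytes may be atypical and no harvesting remedy is validated.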